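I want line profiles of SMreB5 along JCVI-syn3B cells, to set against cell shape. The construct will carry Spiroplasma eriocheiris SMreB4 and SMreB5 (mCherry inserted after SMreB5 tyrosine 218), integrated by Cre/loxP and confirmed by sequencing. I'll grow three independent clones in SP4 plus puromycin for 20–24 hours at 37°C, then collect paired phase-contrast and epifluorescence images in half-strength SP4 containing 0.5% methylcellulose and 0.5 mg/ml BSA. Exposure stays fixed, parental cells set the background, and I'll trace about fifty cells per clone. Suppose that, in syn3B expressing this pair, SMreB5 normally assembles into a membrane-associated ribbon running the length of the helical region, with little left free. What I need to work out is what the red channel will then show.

The straightforward expectation is a red signal running the length of each helical region and following its bends, with little elsewhere.

That could fail if mCherry stopped SMreB5 assembling, since there is no untagged copy to compensate. However, an internal insertion in this part of the protein follows the sandwich design used for other MreBs, which puts the tag on an exposed loop and leaves the termini free. Serious disruption is unlikely, and it would be evident as lost helicity in the paired phase images, because syn3B is roughly round without working filaments.

The ribbon reading should hold. Lengthwise profiles will be continuously above parental background through the helical region and fall where it ends, with modest ripples as turns pass in and out of focus. The cell's width is close to the roughly 250–300 nm resolution limit, so the ribbon will appear to fill the narrow body, giving a single peak across it. Brightness may vary between cells, but all three clones should show red tracking the helix.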